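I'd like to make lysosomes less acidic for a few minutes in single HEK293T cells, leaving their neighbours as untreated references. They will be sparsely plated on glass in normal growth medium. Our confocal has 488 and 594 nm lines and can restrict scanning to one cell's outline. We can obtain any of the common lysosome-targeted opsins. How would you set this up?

Stray stimulation of neighbours is the obvious concern, but sparse plating and outlined scanning take care of it.

The harder matter is that you're trying to lower a gradient that is being actively replenished. A leak seems the natural answer, yet a leak that carries other ions can also make pumping easier, so its net effect has to be measured.

Your cells have working V-ATPase, and the tempting leak, ChR2, would acidify their lysosomes. The likely reason, still unproven, is that cation loss reduces the voltage resisting the pump. You would give your chosen cells the opposite treatment to the one intended.

Don't select by proton permeability: ChR2 raises pH only with V-ATPase blocked, and bath inhibitor would hit your reference cells too. Coexpress mCherry-tagged lysosomal NpHR3.0, a chloride pump, with lysosomal pHluorin. Scan the chosen cell at 594 nm and image with dim 488 nm light. Expect progressive brightening over one to three minutes, and use the lowest power that produces it while identically lit cells without opsin stay flat.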